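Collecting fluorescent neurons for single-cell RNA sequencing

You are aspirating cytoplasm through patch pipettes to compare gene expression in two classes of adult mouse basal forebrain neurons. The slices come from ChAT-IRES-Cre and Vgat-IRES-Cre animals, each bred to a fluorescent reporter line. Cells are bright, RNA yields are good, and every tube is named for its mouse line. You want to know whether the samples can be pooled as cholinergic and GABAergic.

Possible fault: The Vgat tubes may include cholinergic cells. A cross permanently marks anything that ever expressed Cre, even during development, and a Vgat cross can mark more than half of the cholinergic neurons here. Cre-dependent virus given to adults reports only Cre activity after injection and marks just a few percent of them.

Remedy: Switch the Vgat animals to virus. Inject about 30 nl of AAV10-hSyn-DIO-mCherry at around eight weeks of age, wait four weeks, and collect away from the track. Cre-negative littermates should show essentially no label. If they fluoresce, lower the titer or replace the batch. Confirm the labeled population by Vgat in situ hybridization.

The ChAT cross can usually stay. Nearly all its labeled cells are typically cholinergic, and virus, at roughly 90% or better, offers no clear gain.

Confirmation: Outcomes differ among labs and mice, so test your own tissue before pooling. With either ChAT labeling method, immunostain the collection region for ChAT and divide double-labeled cells by all reporter-positive cells, aiming for at least 95%. Exclude cross animals with obvious off-target expression.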